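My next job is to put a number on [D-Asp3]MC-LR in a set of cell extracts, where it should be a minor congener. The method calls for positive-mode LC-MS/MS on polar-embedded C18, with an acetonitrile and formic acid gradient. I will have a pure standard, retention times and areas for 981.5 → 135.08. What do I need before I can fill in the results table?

I need to know what else is in that peak. Some extracts contain isomers missing an Adda backbone methyl, which overlap on this column and count as analyte on this transition. I'll run real extracts beside the standard and watch 553.3, 361.2 and 585.3 under the peak. If all three rise beyond the standard's traces, those isomers are present. My first try at a selective quantifier would be 539.3, with separation from [Dha7]MC-LR confirmed because it gives that ion too. Until that is validated, affected extracts go in the table as summed isomers.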